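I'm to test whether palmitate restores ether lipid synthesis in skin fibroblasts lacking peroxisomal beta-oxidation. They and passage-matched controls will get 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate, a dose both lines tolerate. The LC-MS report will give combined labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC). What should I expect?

Most people would worry about palmitate toxicity, but these lines tolerate the dose. I'm more bothered that one figure represents two pools, since a change in either can be blunted by the other. A bacterial growth rate can likewise hide an additive's effects when maximal rate rises and apparent nutrient affinity falls.

In HeLa mutants, palmitate nearly normalizes ether PE labeling but doesn't move ether PC, and in wild type it markedly reduces ether PC labeling. If fibroblasts agree, which I can only suspect, I'll see a misleadingly small fold rescue and a sinking control.

I'll request the classes separately and plot both to find out. PE(O-39:7) will decide rescue, with PC(O-37:4) secondary, once I've confirmed that both are abundant and rise with labeling time. I'll normalize to class standards and protein, subtract unlabeled backgrounds, and compare the supplemented mutant with its own baseline and both control conditions.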